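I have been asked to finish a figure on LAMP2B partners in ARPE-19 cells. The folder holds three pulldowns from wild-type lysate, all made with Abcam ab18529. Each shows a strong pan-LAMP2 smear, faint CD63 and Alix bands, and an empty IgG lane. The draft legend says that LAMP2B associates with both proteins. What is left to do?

First I need to know which isoforms were on those beads. Although sold for LAMP2B, ab18529 can precipitate substantial LAMP2A, which associates with CD63 and Alix and could supply both faint bands. Neither IgG nor pan-LAMP2 staining would reveal that.

The evidence comes from one cell line, so I'll check our eluates with anti-LAMP2A ab18528. If LAMP2A appears, I'll repeat in exon 9A knockout cells, confirming that LAMP2B and both candidates remain in the input. The legend can name only partners that persist without LAMP2A and disappear without LAMP2B.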